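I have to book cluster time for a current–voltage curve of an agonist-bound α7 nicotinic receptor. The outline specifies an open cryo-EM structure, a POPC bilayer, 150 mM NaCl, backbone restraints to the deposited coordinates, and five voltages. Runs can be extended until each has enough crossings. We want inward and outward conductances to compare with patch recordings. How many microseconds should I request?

Poor counting statistics would be most people's concern, but extendable runs take care of that. What bothers me is that a restraint meant for one part of the pathway applies to all of it. Flow depends on every passage along the way, and one locked in a cramped position stays limiting however long I sample.

Here the pore is what we want held open, while the gaps between extracellular subunits may be its main supply. If they are too tight in the model, I could get severalfold too little inward current and spend the allocation measuring false rectification precisely.

An open pore doesn't guarantee open entrances, so my budget must cover relaxation first. After 50 ns of staged release and equilibration, I'll run four 1 µs replicates without backbone restraints or voltage, tethering the agonist weakly. Settling can take over half a microsecond. Once domain RMSDs and opening radii plateau, I'll pick two representative snapshots with hydrated pores and restrain each to itself at 5 kcal/mol/Å².

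With the deposited control, that makes three structures. Five voltages and three 150 ns replicates for each come to 6.75 µs. I'll request about 11 µs plus a reserve for extensions, and queue the snapshot voltage runs only after the relaxation finishes.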